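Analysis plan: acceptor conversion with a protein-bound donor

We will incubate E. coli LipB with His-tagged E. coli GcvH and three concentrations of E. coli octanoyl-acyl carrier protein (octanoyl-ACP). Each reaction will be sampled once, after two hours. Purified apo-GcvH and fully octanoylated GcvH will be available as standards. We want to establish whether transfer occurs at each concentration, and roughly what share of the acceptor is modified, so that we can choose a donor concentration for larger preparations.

A hasty analysis would assign the highest band near 16 kDa to the heavier, modified GcvH, and so mistake substrate or donor for product. Octanoylated His-tagged E. coli GcvH migrates below its apo form on 12% SDS-PAGE. The separation is plainly visible although the mass rises by just 126 Da, so this gel will be our primary readout.

Reactions will be stopped with SDS loading buffer at 1× final and held at −20 °C. Each gel will carry the reactions, apo-GcvH and a control containing everything except LipB. It will also carry separate lanes of octanoyl-ACP and of holo-ACP, which the reaction releases. These references matter because octanoyl-ACP runs at about twice its true mass on SDS gels, close to the mass of tagged GcvH.

After staining, we will first identify the ACP bands from their reference lanes and exclude them. The GcvH band level with the apo standard will be assigned as unreacted acceptor. The faster GcvH band, present only with enzyme, will be assigned as product. It will not be scored as degradation, since the faster form is known from mass spectrometry to be intact protein bearing one octanoyl group.

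By itself the gel gives a qualitative answer. To estimate conversion, we will measure both background-subtracted GcvH band intensities and calculate lower / (upper + lower). We will calibrate this ratio against mixtures of the two standards containing 0, 25, 50, 75 and 100% product, loaded at the same total amount of GcvH. Any lane in which ACP overlaps a GcvH band will be left out of that calculation.

We will report transfer wherever the enzyme-dependent lower GcvH band appears, and adopt the lowest donor concentration whose calibrated conversion is about as high as the best of the three.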